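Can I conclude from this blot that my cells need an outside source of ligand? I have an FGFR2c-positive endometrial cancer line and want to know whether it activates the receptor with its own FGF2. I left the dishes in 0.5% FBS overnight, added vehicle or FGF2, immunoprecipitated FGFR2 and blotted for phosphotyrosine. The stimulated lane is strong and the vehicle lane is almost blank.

**Best answer:** Not yet. Overnight starvation can lower the cells' own FGF2 while leaving the receptor responsive, so a real autocrine loop could give exactly that blot. Your positive control only shows that supplied ligand works.

Repeat with normal serum as the main condition. Wash dishes at 60–70% confluence, then give half fresh 10% FBS and half 0.5% FBS for 16 hours. In each set, treat for the last 30 minutes with vehicle, 10 ng/mL FGF2, 300 nM infigratinib, or both agents, always with 5 µg/mL heparan sulfate. Normalize phosphorylation to total FGFR2, and blot the vehicle lysates from both sets for FGF2.

If FGF2 and inhibitor-sensitive basal phosphorylation fall together on starvation, you probably interrupted a loop. Serum can supply activators too, so confirm with FGF2 neutralization and knockdown.

Evidence for this effect is thin and labs' results are mixed, with some FGF loops in other cell types persisting without serum. Check your FGF2 blot, and trust the blank lane only if starvation preserved the ligand.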